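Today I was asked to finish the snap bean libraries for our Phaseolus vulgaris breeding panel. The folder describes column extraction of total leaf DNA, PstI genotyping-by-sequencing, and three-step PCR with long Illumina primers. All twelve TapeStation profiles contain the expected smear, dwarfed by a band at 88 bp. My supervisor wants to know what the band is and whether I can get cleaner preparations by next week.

I could write "primer dimer" and order beads, but in bean PstI libraries this band is probably copied from mitochondrial DNA. Partial primer binding would explain something too short to contain both adapters. That mechanism is unproven, so I want controls using the old protocol on mitochondrial, chloroplast, nuclear, total and lambda DNA, plus water. I expect the band only from mitochondrial and total DNA. Seeing it with lambda or water would send me back to the reagents.

I need to stop it competing during PCR, which means less template and stricter annealing. Frozen young leaf powder goes into 0.5% Triton X-100, 1% beta-mercaptoethanol, 50 mM NaCl and 100 mM Tris-HCl, pH 8, to dissolve organelle membranes. I'll collect nuclei at 200 g for 10 minutes and extract only that pellet.

Our long primers should permit about 24 two-step cycles (95°C for 20 seconds, 72°C for 20 seconds), preceded by 2 minutes at 95°C and followed by 5 minutes at 72°C. I'll confirm that the band fades and the smear survives before excising 200 to 500 bp from the pool.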